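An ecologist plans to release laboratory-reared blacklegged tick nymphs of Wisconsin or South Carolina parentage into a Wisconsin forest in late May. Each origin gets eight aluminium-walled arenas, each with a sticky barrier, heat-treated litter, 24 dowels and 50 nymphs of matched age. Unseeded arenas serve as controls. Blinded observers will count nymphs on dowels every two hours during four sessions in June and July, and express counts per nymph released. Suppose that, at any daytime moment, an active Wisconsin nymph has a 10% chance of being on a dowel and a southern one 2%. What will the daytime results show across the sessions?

Wisconsin nymphs should be seen on the dowels clearly more often throughout, by roughly fivefold, with counts for both origins probably falling as the summer goes on.

If all 50 nymphs were alive and active, an average daytime check would find five on the dowels in a Wisconsin arena and one in a South Carolina arena. Across eight arenas, that is about 40 against 8, or 0.10 against 0.02 per nymph released. Individual southern arenas will often score zero, but the pooled difference should be easy to see. Repeated checks count many of the same ticks, so they should be averaged or modelled with the arena as the replicate.

Those figures are ceilings on the expected counts, because the denominator stays at 50 while nymphs die, become inactive or get caught in the barrier. If half remain active by a later session, for example, the values become 0.05 and 0.01. Losses shared by both origins lower the counts and leave the ratio intact.

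Could unequal survival hide the difference? To erase it, the active fraction of Wisconsin nymphs would have to fall to a fifth of the southern fraction. Climbing more does cost water and energy, so the ratio could narrow somewhat by late July. However, these are age-matched nymphs with litter in which to rehydrate, observed over about two months of their normal season, and the Wisconsin ticks are in their home climate. Such a large disadvantage is unlikely. Poorer southern survival would widen the gap.

The unseeded arenas should stay at or near zero, given the treated litter and barriers. The seeded ones should show a consistent Wisconsin excess, closest to five to one in the earliest session.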